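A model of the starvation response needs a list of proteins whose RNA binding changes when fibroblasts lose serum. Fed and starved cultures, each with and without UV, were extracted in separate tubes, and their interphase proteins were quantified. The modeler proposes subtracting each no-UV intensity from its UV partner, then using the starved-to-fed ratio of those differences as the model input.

Each difference equals bound protein plus the extra free protein recovered when crosslinked complexes are present. The proposed ratio is therefore (B₁ + E₁)/(B₂ + E₂), which can change through carryover, E, while binding, B, stays constant.

E vanishes when both populations share an extraction. For each condition, mix isotope-labeled irradiated and unirradiated cells equally beforehand. With free contribution F, their intensities become CL = B + F and nCL = F, so subtraction isolates B. Compare B only where (CL − nCL)/(2 × nCL) exceeds 3 in both conditions, and claim binding only once RNase strengthens the protein's normal-mass immunoblot band.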